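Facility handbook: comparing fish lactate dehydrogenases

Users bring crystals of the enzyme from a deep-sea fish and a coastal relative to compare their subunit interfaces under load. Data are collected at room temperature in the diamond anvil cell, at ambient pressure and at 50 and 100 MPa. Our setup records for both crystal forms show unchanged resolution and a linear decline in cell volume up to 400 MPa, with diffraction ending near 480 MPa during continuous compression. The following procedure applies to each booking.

Compress directly to each pressure and collect as soon as the readings settle. An overnight pause at an intermediate pressure is worth considering when the target lies beyond a transition that wipes out diffraction, apparently by mixing conformers within the lattice. This series ends at 100 MPa, far below any sign of such a change in either crystal form, so it needs no overnight booking.

1. Equilibrate both kinds of crystal in the pressure media listed in the setup records. A different medium could alter the cell and its response to pressure.
2. Record an ambient data set for each enzyme in its medium. Concentrated PEG and similar additives can change loop order by themselves, so the baseline must include their effects.
3. Load a fresh crystal with the pressure marker and take a test image. This reveals handling damage before time is spent on a full series.
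4. Raise the pressure steadily to 50 MPa. Adjust gently, since small targets are easy to overshoot in a diamond anvil cell.
5. Repeat the pressure and unit-cell measurements until they are constant, then collect. The gasket can relax after an adjustment, and drift would blur the comparison.
6. Continue to 100 MPa and collect in the same way. Replace the crystal if exposure has reduced its resolution, because radiation damage accumulates quickly at room temperature.
7. Add each volume to the plot in the setup records. The points should follow the existing line. If one does not, check for a leak, a faulty pressure reading or an indexing error.
8. Refine all structures with one protocol, and compare each enzyme with its own baseline before comparing species. This separates the response to pressure from differences already present. Report coordinate uncertainties alongside interface distances, since movements over this range will be small.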